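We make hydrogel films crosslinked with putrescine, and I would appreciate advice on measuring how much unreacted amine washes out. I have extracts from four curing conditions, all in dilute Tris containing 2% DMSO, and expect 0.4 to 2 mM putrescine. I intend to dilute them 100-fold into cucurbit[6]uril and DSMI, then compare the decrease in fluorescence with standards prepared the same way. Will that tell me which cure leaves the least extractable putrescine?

It can, but dilute further. Your plan leaves 0.02% DMSO, enough to push some DSMI out of cucurbit[6]uril before putrescine does anything. The retained signal is approximately 1/(1 + DMSO%/0.056), so expect to sacrifice about a quarter. Identically prepared standards account for the offset but cannot give back that measuring range.

Aim for no more than 0.005% DMSO in the cuvette. For your extracts, that means at least 2/0.005 = 400-fold dilution, leaving 1 to 5 µM putrescine. Prepare standards across that range in the same final solvent and buffer, and make sure you can distinguish them. If you cannot, try extracting without DMSO and check recovery.

Evidence for the exact cutoff is sparse. Find yours by measuring the reporter with and without saturating putrescine at DMSO levels from zero to 0.02%, alongside dye alone. A diluted solvent blank should glow almost as strongly as a DMSO-free blank and respond similarly to added putrescine.

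Finally, test an extract of the polymer without crosslinker, since other leached ingredients might also bind the host.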